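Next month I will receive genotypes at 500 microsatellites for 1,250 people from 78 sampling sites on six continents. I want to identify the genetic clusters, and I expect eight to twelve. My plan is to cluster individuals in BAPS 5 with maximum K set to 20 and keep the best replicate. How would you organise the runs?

With data like yours, BAPS 5 misses better partitions at that ceiling, and you could lose about half the clusters. Cluster your 78 sites first, taking the best log marginal likelihood from ten runs at K = 30. That partition also groups your individuals, so it sets a score they can reach under the same loci and model. Then cluster individuals from that partition at K = 30. If your implementation won't accept a starting partition, raise K into the high hundreds, above 625 if needed, until you equal or exceed the site score.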